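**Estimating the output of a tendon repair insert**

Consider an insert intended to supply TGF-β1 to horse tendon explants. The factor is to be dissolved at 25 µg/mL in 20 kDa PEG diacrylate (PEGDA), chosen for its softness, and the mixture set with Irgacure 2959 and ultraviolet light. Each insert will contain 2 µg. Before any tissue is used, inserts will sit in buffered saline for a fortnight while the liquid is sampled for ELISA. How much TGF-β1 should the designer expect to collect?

The designer should expect less than a tenth of the load, or under 200 ng. Dilute TGF-β1 photocured into 4 kDa PEGDA gives under 2% detectable release, and the longer polymer, although many times better, still leaves most unaccounted for. Light and initiator together abolish this protein's ELISA signal even in solution, so radical damage is probably part of the explanation. Estimates borrowed from concentrated lysozyme, which can leave PEGDA completely, are far too optimistic.

Dose planning therefore starts with a few inserts containing TGF-β1 at the intended concentration. Measure both release and biological activity. Assay parallel solutions given no treatment, light, initiator, or both; a loss confined to the combination points to curing. Pass a known dilute sample through the same buffer, tubes and storage to reveal handling losses.

Where the cure or gel is implicated, the first alternative is to soak cured, washed blank inserts in the factor. This route works for IL-4 and needs checking for TGF-β1. Compare both kinds of insert in one medium, and adopt a route that supplies enough active factor for the explants.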